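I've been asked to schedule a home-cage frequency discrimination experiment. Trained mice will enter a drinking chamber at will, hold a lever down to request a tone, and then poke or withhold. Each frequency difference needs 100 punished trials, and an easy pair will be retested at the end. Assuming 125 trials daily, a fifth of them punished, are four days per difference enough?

The obvious fear is that mice will abandon the task as it gets harder, but the final easy pair already checks for that.

My arithmetic does assume that all recorded trials belong together. If some were unrelated to the task, they would blunt the contrast carried by the rest. That is the risk when mere entry starts the tone: brief visits, probably not drinking attempts, count as withholding and push thresholds up. In that design I'd exclude them with one duration cutoff, report both analyses, and budget extra days for the lost trials.

But this requires casual entries to become trials. Here a mouse must hold the lever, so one that dashes through hears nothing and is never scored. I'll count every initiated trial, with no duration filter or allowance for exclusions. At 25 punished trials daily, I'll book four days per difference.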